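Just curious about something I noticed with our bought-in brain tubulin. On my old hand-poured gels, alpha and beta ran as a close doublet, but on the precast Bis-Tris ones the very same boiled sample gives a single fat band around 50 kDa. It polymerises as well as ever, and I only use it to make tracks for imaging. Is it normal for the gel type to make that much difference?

Yes, that's normal, and your tubulin is fine. Alpha and beta are both about 50 kDa, so their separation depends on small differences in how they bind SDS and migrate, which are sensitive to the gel chemistry.

- Hand-poured Tris-glycine gels run at alkaline pH, which favours the split, while Bis-Tris gels run near neutral and often merge the pair.
- The SDS matters too. Less pure grades contain longer-chain alkyl sulfates that improve tubulin separation.

Since it polymerises well, carry on making tracks. If you ever want the doublet back, load about 1 µg on your old gel recipe and run it a little longer.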